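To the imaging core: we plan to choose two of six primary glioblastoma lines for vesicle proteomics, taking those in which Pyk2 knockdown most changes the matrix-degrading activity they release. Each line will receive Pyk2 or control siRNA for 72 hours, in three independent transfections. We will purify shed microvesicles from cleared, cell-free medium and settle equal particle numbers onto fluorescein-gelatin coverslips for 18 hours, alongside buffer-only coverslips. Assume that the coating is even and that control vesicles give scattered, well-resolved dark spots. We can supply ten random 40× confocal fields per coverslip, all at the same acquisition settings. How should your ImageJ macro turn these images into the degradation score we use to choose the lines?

Your images should show a uniform bright layer with discrete dark spots, produced by equal numbers of particles over the same time. I need a number that rises with gelatin loss and remains comparable across six lines.

The usual gelatin score is thresholded dark area divided by cell number or cell area, because it was designed for cells sitting on the matrix. Here there are no cells to count, but equal particle loading already supplies the denominator, provided the settling volume and area match. Dividing by spot number would remove part of the effect you want. The score will describe activity per particle, so it won't capture changes in how many vesicles a line sheds. For choosing vesicles to compare by composition, that seems appropriate.

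Could thresholding itself fail? Vesicles might thin the gelatin diffusely, leaving no edges to segment, but your controls give well-resolved spots. That also argues against saturation from merging holes. Mean field intensity would bury those small losses in a large bright background. Counting spots alone would miss changes in their size, whereas area captures both number and size. Even coating and matched acquisition remove most of the case for elaborate correction.

I would avoid automatic thresholding of each image, because it can manufacture spots from noise in a nearly intact field. I would also avoid ranking on fold change, since a barely active line could win through a tiny denominator.

The macro should therefore smooth lightly, divide each field by its median intensity, and apply one fixed cutoff, set so that buffer-only fields score almost zero. It should report percentage dark area, average the ten fields, and subtract the buffer value. Take knockdown minus control within each transfection, average the three differences, and choose the two lines with the largest absolute changes. My one check would be to inspect mask overlays, blind to treatment, for missed faint spots. I am fairly confident in this score, though three transfections may not separate closely ranked lines.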